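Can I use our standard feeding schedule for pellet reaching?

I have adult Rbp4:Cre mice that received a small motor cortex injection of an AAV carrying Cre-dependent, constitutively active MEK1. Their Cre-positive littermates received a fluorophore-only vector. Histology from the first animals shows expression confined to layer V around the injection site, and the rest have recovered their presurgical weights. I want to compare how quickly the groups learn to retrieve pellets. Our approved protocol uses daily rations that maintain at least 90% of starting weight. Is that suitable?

Yes, use your approved schedule. Rationing becomes a concern when Rbp4:Cre is bred to an active MEK1 allele, because the driver also recombines in liver. Those offspring develop enlarged livers and can die under mild restriction, so they should fast for only 2-4 hours before a 5-minute session.

Your MEK1 construct was delivered locally to cortex, which leaves Cre in the liver with no MEK1 construct to activate. Ration both groups identically, keep up routine weight and condition checks, and compare successes per attempt across training days.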